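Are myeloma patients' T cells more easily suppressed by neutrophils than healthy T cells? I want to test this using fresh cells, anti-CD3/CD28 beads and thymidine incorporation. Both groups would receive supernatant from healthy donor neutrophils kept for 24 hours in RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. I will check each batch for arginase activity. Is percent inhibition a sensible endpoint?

Best answer: You may have no inhibition to score. In that medium, 24-hour supernatant raises the proliferation of fresh, bead-activated human T cells, although arginase activity is already substantial. Suppression appears with 48 hours of conditioning as arginine is depleted, and at 72 hours proliferation is abolished. Your batch check could therefore pass a stimulatory supernatant as suppressive.

Condition at 2.5 million neutrophils/ml and collect at 30 minutes and 24, 48 and 72 hours. Prepare a parallel set with 1 mM nor-NOHA from the outset to block arginase. Myeloma patients' T cells also show a boost when the enzyme is blocked, so a group difference could involve stimulation as well as sensitivity to arginine loss.

Split every batch between patients and controls. Give each person's cells unconditioned medium and inhibitor-only medium too, because the drug carries over. Confirm that any suppression is prevented by 1,000 µM arginine supplied at the start of conditioning. Make your endpoint fold change over each person's matching control, and compare the groups at each conditioning time.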